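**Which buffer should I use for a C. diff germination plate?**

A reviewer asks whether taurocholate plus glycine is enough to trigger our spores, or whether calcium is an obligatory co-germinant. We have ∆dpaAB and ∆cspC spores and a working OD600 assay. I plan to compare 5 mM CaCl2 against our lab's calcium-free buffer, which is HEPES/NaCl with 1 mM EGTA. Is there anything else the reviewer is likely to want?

**Best answer:** Leave the EGTA out of that buffer. Germination appears to need low-micromolar calcium, probably as a cofactor, far below co-germinant levels. Your recipe removes both roles, so a flat curve would make the signal look obligatory even if it isn't.

Put the ∆dpaAB spores in plain, untreated buffer with 0.2% taurocholate and 50 mM glycine, with or without your CaCl2. Germination with "no added calcium" answers the reviewer. Expect only a 10–15% OD drop in an hour, so account for settling with ∆cspC, include 1% taurocholate with 10 mM glycine as a stronger stimulus, and confirm weak responses by pro-SleC cleavage.

Then examine depletion on its own. Run EGTA from zero to 50 µM, concentrating on 2–10 µM. Take the lowest dose that largely stops germination and test no addition, EGTA, equimolar CaCl2, and the pair. Even partial rescue supports a trace requirement, provided that calcium alone doesn't stimulate.

Don't write "calcium-independent" in your reply. Keep the cofactor claim tentative too, since no target is known and EGTA binds other metals.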